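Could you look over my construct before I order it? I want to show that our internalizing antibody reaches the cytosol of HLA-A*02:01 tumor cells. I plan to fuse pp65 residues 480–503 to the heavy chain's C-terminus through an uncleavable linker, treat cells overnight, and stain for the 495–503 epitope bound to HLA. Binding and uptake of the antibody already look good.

Order approximately 480–516 instead. Your version ends at the epitope's C-terminal anchor, so it can load surface HLA without entering the cell and falsely report delivery. A native tail blocks this and makes presentation require cytosolic cleavage. Use at least seven downstream residues, preferably 13–16, because shorter tails appear to be removed poorly.

Those lengths rest on one epitope and antibody platform, so try several. Stain after incubating 4 µM fusion for 3 hours at 4 °C and, separately, 18 hours at 37 °C. Keep the brightest construct that stains only after warm incubation.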